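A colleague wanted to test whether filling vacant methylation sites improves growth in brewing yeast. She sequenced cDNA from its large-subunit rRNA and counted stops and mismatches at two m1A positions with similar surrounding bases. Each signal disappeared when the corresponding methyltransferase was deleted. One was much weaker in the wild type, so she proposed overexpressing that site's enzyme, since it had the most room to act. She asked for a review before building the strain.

This choice could target a site that is already nearly full. Reverse transcriptase sometimes copies m1A correctly, leaving no trace, and how often can differ greatly despite similar flanking bases. The weaker site could be less, equally or more methylated. Matching oligonucleotides cannot settle this, because their response may not transfer to native rRNA.

Before choosing, isolate a fragment containing each site from the sequenced preparation. Run nucleoside LC-MS with an isotope-labelled internal standard, and calculate occupancy as (m1A/A) × adenosines per fragment. Target a site only if its shortfall from full occupancy clearly exceeds the roughly 10% measurement error.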